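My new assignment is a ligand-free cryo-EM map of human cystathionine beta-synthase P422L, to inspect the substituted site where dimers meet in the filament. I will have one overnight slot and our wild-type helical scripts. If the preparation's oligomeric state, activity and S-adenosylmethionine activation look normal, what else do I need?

Ordinarily I would trace filaments, but that would overlook this variant's particles. Even with normal biochemistry, ligand-free P422L gives dimers and occasional tetramers on grids. I suspect the leucine loosens contacts between dimers.

I need a few cryo-EM images beside wild type first, with concentration, buffer and settings matched, both with and without activator, which brings back some short filaments. If only wild type is filamentous without ligand, I will try dimer-sized blobs, a box 1.5–2 times the dimer's length, a larger tetramer pick and no helical symmetry.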